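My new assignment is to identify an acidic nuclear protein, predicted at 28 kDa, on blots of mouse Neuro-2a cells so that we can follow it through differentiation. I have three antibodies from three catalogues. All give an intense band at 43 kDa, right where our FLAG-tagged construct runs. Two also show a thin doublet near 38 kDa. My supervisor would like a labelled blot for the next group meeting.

I should test the intense band and both members of the doublet against a knockdown before labelling anything. Three catalogues may offer antibodies to much the same region, all recognizing one plentiful off-target. FLAG may also slow my construct disproportionately, so the match at 43 kDa could be a coincidence.

First I will map the immunogens and obtain an antibody to a separate part of the protein. Next I will transfect empty vector, untagged construct and FLAG construct, probe for the protein itself, and take the untagged position as my guide. Expression data should tell me which differentiation stage offers the most target.

The deciding blot will have control and knockdown cells at equal loading, probed with all four antibodies, with depletion checked by RT-qPCR. I will accept whichever band consistently fades, shows up through unrelated epitopes and fits the untagged position. If 43 kDa holds steady despite good depletion, it is probably nonspecific. The doublet must pass the same tests. Until then, my slide gets sizes without names.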